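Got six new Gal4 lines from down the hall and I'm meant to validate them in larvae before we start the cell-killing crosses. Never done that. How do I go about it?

Cross males of each line to UAS-nuclear GFP virgins at your experimental temperature, including a known driver and a reporter-only control. Examine whole larvae at each instar, then dissect about ten third instars per line. Check your target, brain, gut, fat body, discs and salivary glands, where many GawB lines express, possibly through an enhancer in the vector. Gut and food autofluoresce, so compare with the control.

Cross to G-TRACE too, which shows past as well as current expression. Even brief embryonic activity elsewhere could kill cells you need.

Keep lines that label your target consistently and little else, then pilot with UAS-rpr or UAS-hid, confirming death with cleaved Dcp-1 staining. If every larva dies and your target is dispensable, as salivary glands are on moist yeast paste, suspect expression in vital tissues and change driver. If early expression is the problem, try adding tub-Gal80ts and shifting from 18 to 29°C. Ask the donors about balancers, since only half the progeny of a balanced line inherit Gal4.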